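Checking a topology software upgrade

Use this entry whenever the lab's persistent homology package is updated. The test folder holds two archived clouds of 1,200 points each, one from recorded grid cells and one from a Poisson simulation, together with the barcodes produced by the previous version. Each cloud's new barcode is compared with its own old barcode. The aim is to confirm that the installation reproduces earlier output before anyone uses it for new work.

1. Load the archived clouds unchanged. Time point selection matters when ranking recordings against Poisson models, since active vectors favor the former and random vectors the latter. Here each fixed cloud is compared with itself, so no additional subsets are needed.

2. Compute homology through H2 with the saved settings, so that only the software differs.

3. Calculate the bottleneck distance between old and new barcodes in each dimension. Identical inputs should give zero, within rounding.

4. Approve the upgrade if they agree. Otherwise inspect the installation, because sampling cannot explain the mismatch.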